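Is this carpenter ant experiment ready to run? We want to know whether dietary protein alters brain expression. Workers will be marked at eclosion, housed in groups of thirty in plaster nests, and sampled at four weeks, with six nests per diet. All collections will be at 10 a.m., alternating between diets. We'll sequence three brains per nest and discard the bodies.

Daily expression rhythms would be many people's first objection, but your fixed collection time covers that. I'd question using time since eclosion to stand for physiological stage. Members of a social group can take up different roles at the same age, and a few individuals from each group may represent those roles very unevenly.

Should your low-protein sample happen to contain more forager-like ants, you could report foraging genes as diet genes. An imbalance running against a real response could erase it.

In honeybees, same-age caged workers separate into nurse-like and forager-like states by day 8, even in a dark incubator. That difference can involve roughly ten times as many brain genes as a microbiota treatment. I can't say that your ants will separate likewise, so keep the bodies and find out before committing any brains to sequencing.

Collect extra ants at random, weigh them, and freeze each body unwashed at −80°C, labelled to match its brain. Run hexane extracts by GC–MS, including known nurses and foragers from the source colonies, and see whether the cuticular hydrocarbons cluster with those references. Low weight and shrunken hypopharyngeal glands support the forager label in bees, but validate any supporting traits in your own reference ants.

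If classes emerge, test whether diet changes their proportions. If so, select randomly and report results with and without adjustment. If not, sequence the same mix from each diet and put state in the model.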